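How can an excess of strong acid miss part of a cellulose sample? In some coarse powders it probably seeps too slowly into the compact grains, leaving a residue after the customary hour. Glucose comes out low, and expressing the sugars as percentages hides the loss while inflating the rest.

A reagent directed at the inward side of a membrane transporter can also fall short, however much is added. Too little crosses the membrane, so many transporters remain untouched and the modification seems mild. Detergent reveals the full effect, provided that the dose leaves binding measurable.

Both methods report only the fraction that they reach.

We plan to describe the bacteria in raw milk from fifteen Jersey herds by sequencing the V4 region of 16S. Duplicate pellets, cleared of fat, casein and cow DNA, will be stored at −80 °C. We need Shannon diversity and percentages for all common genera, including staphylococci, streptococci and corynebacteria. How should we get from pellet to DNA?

Again the targets are unequally protected, so the better protected risk being undercounted.

- Bacterial walls probably correspond to the compact grains and the membrane.
- Unreleased DNA corresponds to the residue and the untouched transporters.
- Genus percentages, like sugar percentages, total 100 whatever is lost.

Beads alone can make milk look poorer in Staphylococcus and Streptococcus, and less diverse, at an equally good yield. Build the extraction around enzymes followed by beads:

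- Treat with lysozyme and 100 U mutanolysin for 30 minutes at 37 °C.
- Follow with 10 µL proteinase K (12.5 mg/mL) for 30 minutes at 55 °C.
- Heat for 10 minutes at 70 °C, beat, and purify on a column.
- Since laboratories disagree about the effect, check whether omitting digestion shifts your profiles beyond replicate scatter.
- Extra force does not guarantee accuracy. Compare 10 seconds at 4 m/s with six 30-second runs at 6.5 m/s on a whole-cell mock community of your three groups plus Gram-negatives, and select the closer match to its known makeup.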